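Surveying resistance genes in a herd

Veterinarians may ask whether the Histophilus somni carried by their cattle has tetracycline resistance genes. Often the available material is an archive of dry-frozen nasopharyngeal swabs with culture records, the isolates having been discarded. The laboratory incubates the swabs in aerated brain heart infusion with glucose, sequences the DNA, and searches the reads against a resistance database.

A missing gene means little unless the organism's genome was well covered, and coverage depends on harvest time. H. somni can multiply under these conditions despite its usual CO₂ requirement, but stopping at the total 16S plateau, around 10 hours, may forfeit most of its potential reads. First follow it by species-specific qPCR through at least 16 hours, plotting culture-positive swabs apart from negatives, and harvest at its peak. Limited evidence puts this near 14 hours. Then divide bases assigned to H. somni by its genome size, and report undetected genes as inconclusive wherever that coverage is low.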